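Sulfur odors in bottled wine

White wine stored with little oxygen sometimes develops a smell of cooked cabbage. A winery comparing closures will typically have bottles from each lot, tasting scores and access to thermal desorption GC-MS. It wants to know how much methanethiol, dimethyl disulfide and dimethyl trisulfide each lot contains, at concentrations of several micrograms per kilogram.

Choosing a sampler by coating alone is unreliable. Steel-cored probes, including carbon-containing types, may lose methanethiol completely and overstate polysulfides, perhaps by oxidizing the thiol.

Instead, combine a thin-film SPME device, for surface area, with one glass-jacketed PDMS stir bar, for capacity. Condition them in nitrogen at 230 °C for one hour, or three between uses. Fix both above 3 g of unstirred wine plus internal standard in a sealed 20 mL vial for 150 minutes at 40 °C. Desorb them together, splitless, at 240 °C for five minutes. Refocus on Tenax TA at −10 °C and inject at 240 °C onto a wax column.

Because findings differ among laboratories, local validation is essential. Fortify wine with methanethiol alone near 10 µg/kg. A missing thiol peak indicates poor recovery, while growing polysulfide peaks indicate conversion. Compare extraction times between 60 and 180 minutes, calibrate in wine, and confirm levels below 5 µg/kg by spiking.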